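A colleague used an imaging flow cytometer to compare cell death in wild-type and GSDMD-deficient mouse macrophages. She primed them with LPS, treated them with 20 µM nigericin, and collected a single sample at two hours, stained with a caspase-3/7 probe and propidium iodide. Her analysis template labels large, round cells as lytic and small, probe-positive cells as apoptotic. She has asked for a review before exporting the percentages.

Repeat this with 5 mM ATP. Nigericin can swell GSDMD-deficient cells despite active apoptotic caspases, probably osmotically, pushing them into the lytic gate. The probe cannot correct this, because pyroptotic cells also become positive. Sample repeatedly from baseline to beyond two hours. Shrinkage with probe signal rising before propidium uptake supports apoptosis, whereas swelling with both rising together, as in wild-type cells, supports lysis. Include an NLRP3-inhibited ATP control. Findings vary among laboratories, so verify the trigger difference on these cells.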